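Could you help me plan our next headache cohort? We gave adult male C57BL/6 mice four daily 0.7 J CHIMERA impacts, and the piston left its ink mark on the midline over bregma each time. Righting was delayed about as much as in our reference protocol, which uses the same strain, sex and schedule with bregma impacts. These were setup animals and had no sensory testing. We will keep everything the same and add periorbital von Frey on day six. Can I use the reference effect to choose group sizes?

Yes, you can. Borrowing an effect goes wrong when the impact site differs, since hits a few millimeters forward of bregma can delay righting as usual while leaving facial thresholds near sham. Your ink marks are over bregma, as in the reference, so that concern does not apply. Expect a clear threshold drop and plan in the ordinary way.

1. Take the reference difference between sham and injured mice and reduce it somewhat, because small published experiments often overestimate effects. Call this d, and call the within-group standard deviation s.
2. For 80% power at a two-sided 5% level, use approximately n = 16s²/d² mice per group. Check small answers with a t-based power calculation, and allow for losses.
3. Randomize mice to sham or injury, match their anesthesia, and keep your present positioning.
4. Habituate the animals, record baselines, and have a blinded tester measure thresholds six days after the last impact.
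5. Report the difference between groups with its 95% confidence interval.

Those two groups are enough for your question.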